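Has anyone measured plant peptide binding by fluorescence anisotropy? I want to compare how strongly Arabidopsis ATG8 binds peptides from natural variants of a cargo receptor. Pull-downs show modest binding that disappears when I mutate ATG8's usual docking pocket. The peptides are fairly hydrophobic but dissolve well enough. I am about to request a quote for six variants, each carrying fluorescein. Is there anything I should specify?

Specify all six without dye. Fluorescein could make them insoluble, and weak binders give little signal at modest protein concentrations. Instead, find a tighter ATG8 partner that depends on the same pocket and is likely to tolerate labeling. Label a fragment already shown to bind, check its solubility, and measure its Kd. Set protein to Kd plus half the tracer concentration, then titrate each unlabeled variant. Your reference variant should drive anisotropy toward the free-tracer value, confirming competition. Fit the full competitive equilibrium to obtain each affinity.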